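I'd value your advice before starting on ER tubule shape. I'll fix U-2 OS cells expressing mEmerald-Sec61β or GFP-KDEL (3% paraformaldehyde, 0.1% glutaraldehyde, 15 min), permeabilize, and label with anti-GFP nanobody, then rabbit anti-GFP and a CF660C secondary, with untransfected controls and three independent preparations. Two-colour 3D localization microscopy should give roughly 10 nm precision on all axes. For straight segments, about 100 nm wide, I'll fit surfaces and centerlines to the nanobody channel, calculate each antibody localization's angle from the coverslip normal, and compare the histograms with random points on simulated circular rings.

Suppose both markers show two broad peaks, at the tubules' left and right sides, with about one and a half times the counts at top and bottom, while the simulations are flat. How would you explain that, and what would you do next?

Sec61β is in the membrane and KDEL is in the lumen, so a pattern shared by both points to geometry more than protein sorting. A tubule that is wider than it is tall puts more membrane and more volume into the sideways angular bins.

Could the antibodies create that? They displace the dye by roughly 10–20 nm, which is appreciable against a 50 nm radius, but they do so all around the tubule. That widens the profile and, if anything, makes it look rounder. To generate two peaks they would need to favour the horizontal for both cytosolic and luminal epitopes, and poor access near the coverslip would deplete only the bottom. Your precision is equal on all axes, so blur supplies no preferred direction either.

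For a uniformly labelled ellipse, the side-to-top count ratio is about the axis ratio for a surface label and its square for a volume label. Your 1.5-fold excess thus suggests a width roughly 1.2 to 1.5 times the height, with normally calibrated z distances.

My explanation is that the tubules in these fixed cells are modestly flattened, with their wider axis parallel to the coverslip. Next, I'd fit ellipses to the nanobody cross-sections, measure their axes and orientations, and rerun the simulations with those shapes, using shells for Sec61β and filled profiles for KDEL. Those should reproduce the two peaks without any protein enrichment at the sides.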